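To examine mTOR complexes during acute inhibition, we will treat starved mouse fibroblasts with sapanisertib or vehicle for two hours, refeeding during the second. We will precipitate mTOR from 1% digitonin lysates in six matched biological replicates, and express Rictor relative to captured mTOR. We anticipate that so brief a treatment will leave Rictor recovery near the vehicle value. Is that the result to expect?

A prediction of no change usually invites the objection that one blot could miss a small effect, but six matched replicates answer that. More relevant is that an inhibitor's effect on signaling, however brief the exposure, doesn't tell us what will stay bound through extraction. Two hours of everolimus, for example, reduces Rictor and Raptor recovery in this system while sparing phospho-AKT.

Although that loss is unexplained, it is strong with drugs that recruit FKBP12. Yours competes with ATP and recruits no FKBP12. Class alone wouldn't quite settle it, since Torin-1 has a weak effect, but sapanisertib itself leaves these interactions undiminished in these cells and this detergent, even as it suppresses AKT phosphorylation.

Your expectation stands. Carry out the precipitations as proposed, and expect Rictor per captured mTOR to be about the same with drug as with vehicle.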